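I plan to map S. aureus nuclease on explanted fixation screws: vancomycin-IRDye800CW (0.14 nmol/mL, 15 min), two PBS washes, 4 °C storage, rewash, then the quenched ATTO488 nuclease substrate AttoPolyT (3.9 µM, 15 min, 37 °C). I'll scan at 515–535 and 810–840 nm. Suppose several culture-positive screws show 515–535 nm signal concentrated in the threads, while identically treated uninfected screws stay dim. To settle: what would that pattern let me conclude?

A nuclease molecule on an infected screw first meets a brief vancomycin stain, then washes and cold storage. Freely dissolved enzyme is rinsed away, while some enzyme trapped in biofilm or attached to cells remains. Staphylococcal nuclease is very stable, and vancomycin does not inhibit it. On rewarming with calcium available, it can cleave substrate whether or not its parent cell is growing. Losses along the way would weaken a positive signal without creating one.

The vancomycin conjugate also stays behind, bound to Gram-positive cell walls. Could it supply the green signal? Uninfected screws would not exclude this, since they retain little conjugate. However, IRDye800CW absorbs near 775 nm and emits near 790 nm, with negligible emission at 515–535 nm under blue excitation. It was also applied at roughly one twenty-eighth of the substrate concentration and then washed. Even with local enrichment, it would take a gross filter failure to explain the pattern.

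An AttoPolyT molecule stays dark until cleavage separates its fluorophore from the quencher. The bright fragment can then diffuse roughly half a millimetre to a millimetre in 15 minutes, and grooves can retain liquid. This blurs fine localisation, but pooling alone cannot explain why infected threads are bright and uninfected ones dim. Tissue autofluorescence or host nucleases would likewise have to differ strongly between the groups after washing. Inflammation could contribute some difference, but the dim controls argue against ordinary debris dominating, and a scan before adding substrate would show any intrinsic fluorescence.

The pattern would support retained nuclease activity on the infected screws, most plausibly from S. aureus where that is the cultured organism. It is consistent with biofilm sheltered in the threads, especially if the 810–840 nm signal coincides. The green signal can reasonably be read as probe cleavage, giving a coarse map of enzyme activity without measuring viable bacterial numbers.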